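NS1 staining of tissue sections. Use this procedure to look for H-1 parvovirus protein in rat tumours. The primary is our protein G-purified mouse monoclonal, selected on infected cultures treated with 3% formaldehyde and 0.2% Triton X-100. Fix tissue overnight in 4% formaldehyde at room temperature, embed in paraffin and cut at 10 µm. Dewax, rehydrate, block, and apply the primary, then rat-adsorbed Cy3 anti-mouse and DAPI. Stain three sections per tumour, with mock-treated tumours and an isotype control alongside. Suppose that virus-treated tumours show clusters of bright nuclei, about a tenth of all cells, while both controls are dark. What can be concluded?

NS1 is mainly nuclear, so bright signal that coincides with DAPI is the expected pattern. Overnight fixation and paraffin embedding can mask epitopes, particularly without antigen retrieval, and this would matter if the treated tumours were blank. Here the antibody plainly binds after processing. Any remaining masking would hide weakly expressing cells and could not create bright ones.

Fixation can also raise autofluorescence, but the mock-treated tumours went through the same processing and are dark. The dark isotype control argues against nonspecific binding of mouse IgG or the secondary. Neither kind of background is a reasonable explanation for clustered nuclear staining that requires both virus treatment and the specific primary.

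Score positive nuclei as a fraction of DAPI-stained nuclei in systematically sampled fields, and average the three sections to give one value per tumour. The conclusion is that the treated tumours contain foci of H-1-infected cells expressing NS1, with about 10% of cells in the sampled sections detectably positive at the time of harvest.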